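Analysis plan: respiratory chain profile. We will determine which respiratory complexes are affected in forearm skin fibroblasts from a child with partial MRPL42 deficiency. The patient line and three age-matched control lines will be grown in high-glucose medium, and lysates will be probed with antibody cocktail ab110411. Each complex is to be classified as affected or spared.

Complex IV will not be classified from the cocktail alone. Its only marker there, MT-CO2, looks normal in MRPL42-deficient fibroblasts despite deficiency of the complex, so combined disease mimics an isolated complex I defect.

We will also measure complex IV enzyme activity and blot the same lysates for nuclear-encoded COX4, using a separate membrane because it migrates near NDUFB8. Linear-range signals will be normalized to total protein and expressed as patient-to-control ratios. If COX4 and activity are reduced, we will classify complex IV as affected, whatever MT-CO2 shows.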